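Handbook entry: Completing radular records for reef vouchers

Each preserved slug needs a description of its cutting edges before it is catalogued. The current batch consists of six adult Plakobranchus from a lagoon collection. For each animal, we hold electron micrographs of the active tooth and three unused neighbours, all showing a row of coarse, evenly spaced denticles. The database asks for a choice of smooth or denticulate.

1. Check the size and regularity of the denticles, because this determines how much imaging is needed. Fine denticles, as in Elysia, can be present on some teeth and absent from others, so an apparently smooth edge calls for electron microscopy along both limbs. This batch has the coarse, regular denticles of Plakobranchus.
2. Score from the existing micrographs, since a few clear teeth are adequate for such edges.
3. Enter "denticulate" and catalogue the vouchers as usual. Attach the images and tooth positions so that others can verify the entry.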